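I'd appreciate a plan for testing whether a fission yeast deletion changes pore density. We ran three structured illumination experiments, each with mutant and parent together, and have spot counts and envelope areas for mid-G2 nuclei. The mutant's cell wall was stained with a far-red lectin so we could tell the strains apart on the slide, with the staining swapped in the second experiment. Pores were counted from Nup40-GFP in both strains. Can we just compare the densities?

The usual approach is to compare mutant density directly with the parent's, which misleads when the strains have different nucleoporins tagged, since even equally bright partners can give different counts. That flaw is absent here. All your counts come from Nup40-GFP, and the lectin only identifies the cells, so you need no additional baseline.

Calculate spots per envelope area for each nucleus and divide by the parental mean from the same experiment. Then report the mutant's three mean ratios and their spread as your estimate of the deletion's effect.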